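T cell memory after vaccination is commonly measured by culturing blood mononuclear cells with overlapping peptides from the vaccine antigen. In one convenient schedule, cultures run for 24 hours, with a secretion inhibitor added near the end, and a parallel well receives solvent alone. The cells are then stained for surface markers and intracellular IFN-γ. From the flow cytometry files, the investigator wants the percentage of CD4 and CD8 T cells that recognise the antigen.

The customary sequence of CD3, CD4 or CD8, then IFN-γ overcounts. Over 24 hours, IFN-γ from true responders activates MAIT, γδ and NK cells, which can become most of the producers. These bystanders express CD69 and depend on the peptide response, so neither CD69 gating nor solvent subtraction removes them. Instead, select live CD3+ singlets and exclude TCRγδ+ and Vα7.2+CD161-high cells before gating CD4 and CD8, treating the control identically. Alternatively, stimulate for about eight hours. The evidence concerns SARS-CoV-2 spike, so compare both durations for other antigens.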